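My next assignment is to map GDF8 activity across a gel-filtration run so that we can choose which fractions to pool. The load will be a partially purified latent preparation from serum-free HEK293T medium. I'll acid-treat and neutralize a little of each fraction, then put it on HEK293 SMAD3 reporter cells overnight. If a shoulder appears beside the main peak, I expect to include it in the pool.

An active fraction needn't contain GDF8. Partially purified HEK293T medium triggers these reporters after acid even when it comes from empty-vector cells. I don't know where that activity would elute, so I need an empty-vector run with identical cuts and acid treatment.

I'll assay both series with and without 100 nM GASP1, which shuts down GDF8 signaling but lets the background through. Fractions that clearly exceed their empty-vector partners and lose most signal with GASP1 get pooled. Wherever background could tip the choice, I'll skip acid and decide using reporters expressing the activating protease TLL2.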